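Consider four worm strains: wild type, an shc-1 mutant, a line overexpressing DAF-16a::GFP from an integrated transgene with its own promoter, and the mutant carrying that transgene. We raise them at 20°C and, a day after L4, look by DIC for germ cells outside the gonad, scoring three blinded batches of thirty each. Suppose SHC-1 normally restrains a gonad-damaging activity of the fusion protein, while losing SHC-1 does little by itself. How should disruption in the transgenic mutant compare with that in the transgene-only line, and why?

The worm's germ cells are normally enclosed by the gonadal basement membrane. When that boundary fails, they spill into the body cavity, where we can recognize their nuclei by DIC. The integrated transgene supplies extra DAF-16a, a FOXO transcription factor, and the harm this does depends on both how much is present and how tightly its activity is held in check.

With the transgene alone, we have the damaging protein together with its restraint, so most gonads should stay intact. In the shc-1 mutant alone, the restraint is gone, but there is no excess DAF-16a to release. Only the transgenic mutant has both the extra protein and the missing brake.

Could the GFP tag or the insertion site account for a difference? Both transgenic strains carry the same fusion at the same integration site, so any damage these cause by themselves is already counted in the transgene-only line. They don't change our prediction.

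We therefore expect disruption in a clearly larger fraction of transgenic mutants than of transgene-only animals, with wild type and the mutant alone showing little or none. The increase should exceed what we would get by adding the two separate effects, and ninety animals per strain should readily reveal a large difference, although we cannot predict the exact percentages. This is genetic enhancement, in which removing SHC-1 exposes an activity it ordinarily suppresses.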